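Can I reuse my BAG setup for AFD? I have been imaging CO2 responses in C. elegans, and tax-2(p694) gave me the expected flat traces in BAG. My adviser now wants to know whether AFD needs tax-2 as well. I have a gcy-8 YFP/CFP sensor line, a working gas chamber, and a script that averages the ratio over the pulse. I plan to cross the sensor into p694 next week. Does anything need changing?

Yes, add the null tax-2(ot25), carrying that same sensor. The p694 promoter deletion gives a clear answer in BAG, but you cannot assume it acts as a null in another cell, even when that cell's behaviors are disrupted.

AFD answers CO2 with an early dip and a late rise, then spikes when the gas is withdrawn. Both alleles seem to lack the dip, and neither gives a flat trace. However, p694 boosts the late rise while ot25 lacks it, so your plan would suggest the opposite conclusion from the null.

Take care at the dissecting scope. Expression from gcy-8 relies on tax-2 and tax-4, so ot25 homozygotes will be markedly faint, although p694 looks normal. Pick the faint ones too, genotype them, and sequence the finished strains. Expect p694 to lack about 365 bp according to resequencing, rather than the roughly 1.6 kb first reported.

At the rig, measure each strain's resting brightness and increase exposure time for ot25. Each mutant needs its own wild-type set acquired the same way. Spread about 10–20 worms per genotype across several days, apply 3% CO2 in 21% O2 for three minutes, and include switches with no gas change.

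Your script also needs changing, because averaging lets the dip offset the rise. Have it return three values of (Rf − R0)/R0, tuning the timing on wild type.

- For the dip, R0 is the ratio 30–10 s before onset, and Rf is 10–30 s after.
- For the rise, R0 covers the last 30 s before onset, and Rf covers the last 30 s of CO2.
- For the spike, R0 is 16–8 s before removal, and Rf is 8–16 s after.

Make sure your faint recordings could reveal a normal-sized phase before reporting its loss. Lean hardest on shared defects, and treat responses left in ot25 as suggesting another pathway. The cause of the allele difference is unsettled, and AFD-specific rescue from a promoter that works in the null would help you investigate it.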